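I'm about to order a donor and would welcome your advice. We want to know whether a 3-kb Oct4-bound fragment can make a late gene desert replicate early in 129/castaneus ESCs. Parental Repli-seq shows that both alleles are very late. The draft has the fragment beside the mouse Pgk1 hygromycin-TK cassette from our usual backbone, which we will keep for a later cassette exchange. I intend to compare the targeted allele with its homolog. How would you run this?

Replace mouse Pgk1 with human PGK before ordering, and check the actual sequence. The mouse promoter can bring a silent late domain forward even with a transcript as short as hygromycin-TK. Your homolog has no cassette, so that shift would look like a successful fragment. Human PGK gives hygromycin resistance and generally leaves timing alone.

That holds only while its transcript stays short. Retain the polyA signal and make sure no long gene lies downstream.

Order a second donor without the fragment, because the promoters have had little direct comparison and your desert could behave differently. Profile both lines and the parent in biological replicates. In each 50-kb window, find the targeted allele's log2(early/late), subtract the homolog's, and correct for the parental gap between them. Examine individual windows and the whole domain.

Since your site is very late, confirm a flat control with multi-fraction Repli-seq. Also look for readthrough in both lines by allele-specific nascent RNA sequencing. Should the control shift or the fragment increase transcription, measure again with the cassette removed.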